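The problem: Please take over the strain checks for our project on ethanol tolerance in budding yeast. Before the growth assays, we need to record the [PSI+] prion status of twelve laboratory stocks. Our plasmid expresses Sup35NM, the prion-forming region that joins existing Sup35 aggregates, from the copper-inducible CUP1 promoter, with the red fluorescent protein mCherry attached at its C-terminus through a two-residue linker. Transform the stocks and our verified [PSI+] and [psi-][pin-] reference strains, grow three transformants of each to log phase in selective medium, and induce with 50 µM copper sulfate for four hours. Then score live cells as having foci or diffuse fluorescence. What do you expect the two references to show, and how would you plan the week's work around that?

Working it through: The standard expectation is foci in the [PSI+] reference and diffuse fluorescence in the [psi-][pin-] reference. Could induction create foci in the negative? That is unlikely, because efficient formation of new aggregates requires [PIN+], and four hours is brief. Could expression be too weak, or cure the positive? This copper dose is routine, and substantial curing within roughly two divisions is improbable.

That leaves the assumption that red fluorescence marks where Sup35NM is. A two-residue linker might hinder assembly, but the flexible M region already separates the tag from the aggregating N region. Cleavage worries me more. Sup35NM is disordered and susceptible to proteolysis, while mCherry can remain fluorescent after its partner is degraded. My understanding of this particular fusion, rather than a deduction from your protocol, is that it can yield fluorescent fragments that no longer join aggregates. Their diffuse glow could mask foci in cells that still carry the prion.

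I therefore think it more likely than not that both references will look mostly diffuse, although your exact construct could behave differently. Three transformants would all share the fault, and every [PSI+] stock could appear negative. The positive reference would expose this, but only after we had spent the week on the whole collection.

On Monday I would transform just the two references, with your plasmid and, in parallel, an established Sup35NM-GFP plasmid, which we may need to borrow. I would also streak out the twelve stocks. Once colonies appear, around Wednesday or Thursday, I would start cultures, then induce and image them the next day under your conditions. Foci with GFP but diffuse mCherry in the same [PSI+] strain would place the fault in the reporter.

On Friday I would transform the stocks with whichever construct cleanly separates the references, for scoring early the following week. I expect that to be GFP, and no stock will be recorded as [psi-] from diffuse red fluorescence unless that reporter has shown clear foci in the positive reference.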